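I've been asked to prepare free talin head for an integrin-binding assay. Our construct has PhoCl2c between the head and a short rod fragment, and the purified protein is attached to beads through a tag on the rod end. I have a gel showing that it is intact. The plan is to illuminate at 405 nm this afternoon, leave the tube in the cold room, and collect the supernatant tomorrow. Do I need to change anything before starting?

The fragments have all night to separate. PhoCl2c becomes a poor bet when a loaded linkage in a living cell must open within seconds, because tension cannot be trusted to hurry its release. For that job I would use AsLOV2 V416L and Zdk2, which hold in the dark and part under weak 458 nm pulses. Here I need neither speed nor help from tension, and I want a permanent cut. I'll illuminate as planned, keep one tube dark, and run both supernatants on a gel to check the yield.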